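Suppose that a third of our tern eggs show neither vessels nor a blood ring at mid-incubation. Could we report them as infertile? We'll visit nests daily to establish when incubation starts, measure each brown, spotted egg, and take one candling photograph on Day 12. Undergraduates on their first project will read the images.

Best answer: People will ask whether the eggs are simply too young, but your daily visits cover that. The weak link is inferring that nothing developed from an obstructed view. If an obstruction can hide the signs of both success and failure, very different states end up looking alike.

Tern markings probably obscure both vessels and rings in a photograph. Your "infertile" third could thus include dead embryos and perfectly healthy ones, and you might blame the adults for a problem they don't have.

I'd have the students assess the air-cell margin from the blunt end. On limited evidence from crested ibis, a sharp margin suggests life even when no vessels show. A blurred one suggests either death or infertility, so you also need earlier photographs. Fertile ibis eggs develop a growing, distinctly edged shadow around Days 4–6. Before reporting a rate, establish the timing of both signs in tern eggs that hatch, and check blind scores against hatching and expert examination of failed eggs.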